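You might dismiss glial progenitors as poor material for making dopamine neurons, since the recipe used for fibroblasts yields so few. Change the base medium and drop its chemical cocktail, though, and they do far better, possibly because they start closer to neurons.

The repair enzyme APE1 also misleads. It barely cuts peptide-bearing DNA lesions in its usual buffer, yet slowly cuts them in a low-magnesium, mildly acidic one. Nobody knows why. Each time, borrowed conditions conceal a capability.

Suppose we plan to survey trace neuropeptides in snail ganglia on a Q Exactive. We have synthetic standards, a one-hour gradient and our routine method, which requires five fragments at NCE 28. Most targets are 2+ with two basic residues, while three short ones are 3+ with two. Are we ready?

Not while different candidates share an untested setting that could handicap some. Energy is our medium or buffer, and those three ions may be our glia, wrongly scored as absent.

In HLA work, ions whose charge outnumbers their Arg, Lys and His can fragment best in the mid-teens, near half the default. Asking for five fragments doesn't lift that into the twenties, since several are already abundant. With different peptides and another instrument, this is only a suspicion. Settle it by infusing the standards from the lowest NCE the instrument allows up to 42, in steps of 2. If it holds, their fifth strongest fragments should peak well below 28, and you should use those energies.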